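A signal can outlive the specimen that bears it, because detection may depend on just one resilient feature. Tuberculosis bacteria given fluorescent viability dyes and then fixed in formaldehyde still report which cells were alive. Why is unknown, but anyone blaming a low reading on fixation may miss a real change, such as an ageing culture.

**Worked case**

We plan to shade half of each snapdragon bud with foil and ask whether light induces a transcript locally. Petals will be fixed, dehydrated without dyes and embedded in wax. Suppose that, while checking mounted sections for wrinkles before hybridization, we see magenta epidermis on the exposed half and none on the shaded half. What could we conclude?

Here a difference appears in heavily processed material, where it is easily dismissed on the belief that nothing authentic remains. Yet pigment may report on the living petal much as the dyes report on the living bacteria. Calling it uneven leaching would discard evidence of which cells responded to light.

Snapdragon anthocyanin and aurone patterns can survive into wax, so the difference is probably real. Confirm that it follows the foil in adjacent sections and in fresh petals. The fraction retained is unknown, so intensity cannot be read as concentration.

Whereas the bacterial dyes last until the final measurement, this colour will be lost in dewaxing and hybridization. Photograph every section now, taking an overview and close-ups that include veins. Check the pictures before proceeding, then image the same fields after development to see whether the pigmented cells contain the transcript.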